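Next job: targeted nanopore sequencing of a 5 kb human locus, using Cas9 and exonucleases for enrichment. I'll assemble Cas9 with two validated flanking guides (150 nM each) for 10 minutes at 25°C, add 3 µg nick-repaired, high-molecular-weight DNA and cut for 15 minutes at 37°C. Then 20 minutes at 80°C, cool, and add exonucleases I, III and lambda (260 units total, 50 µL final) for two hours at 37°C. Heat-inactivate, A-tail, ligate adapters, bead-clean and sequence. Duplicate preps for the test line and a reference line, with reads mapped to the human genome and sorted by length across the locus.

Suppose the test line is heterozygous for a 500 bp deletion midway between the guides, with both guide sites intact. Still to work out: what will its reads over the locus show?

The deletion itself poses no difficulty, since both guide sites remain and the alleles should be cut into fragments of 5 kb and 4.5 kb. What matters is why those fragments should survive exonucleases that destroy the rest of the genome.

This enrichment was built around DNA with Cas9 still attached. Cas9 holds on tightly after cutting, and with suitably oriented guides it shields both ends of the target. Nick repair removes internal entry points, but it does nothing to protect the ends. The method therefore depends on folded, bound Cas9 being present throughout digestion.

Your material will no longer have that property. Twenty minutes at 80°C is well beyond what ordinary Cas9 tolerates, so it will denature and release the DNA, and cooling will not restore the complexes. The exposed ends carry 5′ phosphates, which suit lambda exonuclease, and 3′ hydroxyls, which suit exonuclease III, while exonuclease I removes the resulting single strands. For the target to survive, a good share of molecules would need to retain protection at both ends, which is very unlikely. With 260 units for two hours, a bare 5 kb fragment should be digested readily, probably sooner than the long background DNA.

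Expect few or no reads spanning the locus, with no enrichment and no interpretable pair of length peaks. Both duplicates and the reference line will fail alike, giving low yields of scattered background, so missing reads will tell you nothing about the deletion. Remove the first 80°C step, add the exonucleases directly after cutting at 37°C, and heat-inactivate only after digestion. Also confirm that the guides are oriented to leave Cas9 protecting the target side of each cut. You should then see roughly equal groups of 5 kb and 4.5 kb reads in the test line, the shorter carrying a central 500 bp deletion, and only 5 kb reads in the reference.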